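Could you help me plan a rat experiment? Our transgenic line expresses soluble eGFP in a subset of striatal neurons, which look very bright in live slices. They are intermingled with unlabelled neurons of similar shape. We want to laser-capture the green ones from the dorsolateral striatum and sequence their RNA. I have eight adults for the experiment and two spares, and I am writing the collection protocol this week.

Start with one spare, and preserve its brain in sucrose without fixing it. Fluorescence is your only way of distinguishing these neurons, and direct freezing is likely to leave it weak. Formaldehyde would protect the signal at the expense of your RNA.

Perfuse with PBS followed by 20% sucrose in PBS. A mouse takes 20 ml of each, so scale up for a rat. Immerse the brain overnight in chilled 30% sucrose in PBS, considering a trimmed block because larger tissue equilibrates more slowly. Freeze in −40 °C isopentane and transfer to −80 °C.

Next, take 8-µm sections directly from the freezer through one minute each of 70%, 95% and two 100% ethanols. Give them two five-minute changes of xylene and at least an hour under vacuum.

Make your decision on those dry slides. Brightly labelled mouse microglia stay recognizable this way, with RNA integrity numbers above 8 achievable, but that does not establish it for rat neurons. Proceed if your cells are clear and leftover tissue reaches similar quality. Otherwise, explore rapid immunolabelling or fixation.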